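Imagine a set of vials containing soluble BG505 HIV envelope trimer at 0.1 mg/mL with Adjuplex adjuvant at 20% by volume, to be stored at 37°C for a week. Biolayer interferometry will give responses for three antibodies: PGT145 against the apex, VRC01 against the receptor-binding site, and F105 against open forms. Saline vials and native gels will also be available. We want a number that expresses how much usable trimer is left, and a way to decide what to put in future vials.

Begin with what produces a response. In the linear range, an antibody gives R = k × C × f, where k is its assay constant, C is the protein concentration loaded, and f is the fraction presenting its site. Interferometry suits this purpose because direct coating onto plates opens trimers and so changes f.

The fraction f depends on the surrounding liquid. For BG505 at 37°C, it stays near its starting value for a week in saline, but in 20% Adjuplex both apex and receptor-site binding become undetectable within three days. The trimer band is gone within five. Neither saline data nor a melting temperature can therefore stand in for the mixture. Sample both kinds of vial just after mixing and on days 1, 3 and 7.

Now choose the denominator. At equal loading, dividing by the same antibody's adjuvant-free starting response for that preparation, R₀, cancels k and C:

Retention = 100 × R / R₀ = 100 × f / f₀.

Calculate this separately for PGT145 and VRC01. Their ratio is no substitute, since halving both leaves it unchanged. F105 starts near zero and offers no useful denominator, so report its response directly. It can stay at zero as trimer disappears.

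The cancellation assumes that the adjuvant leaves k alone, which is why each sample also goes on a native gel. An instant drop in R with a normal band could be interference, so dilute both samples equally and measure again. Steady bands and responses mean a formulation is usable. Fading bands and responses, or rising F105, call for cross-linking.

Substituting ISCOMATRIX adjuvant brings BG505 retention to only about 50% at a week. Cross-linking holds the trimer stable for that week in either adjuvant. Give 0.5 mg/mL trimer five minutes in 5 mM glutaraldehyde at room temperature, quench with 50 mM glycine at pH 7.5, remove open forms by F105 affinity, and repurify by size exclusion.

This treatment can lower f₀ itself, notably at the apex, and a retention percentage will not show that cost. Rerun treated and untreated protein together and compare their raw responses too. Fill future vials with the formulation that keeps its band and sufficient binding at the sites you need.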